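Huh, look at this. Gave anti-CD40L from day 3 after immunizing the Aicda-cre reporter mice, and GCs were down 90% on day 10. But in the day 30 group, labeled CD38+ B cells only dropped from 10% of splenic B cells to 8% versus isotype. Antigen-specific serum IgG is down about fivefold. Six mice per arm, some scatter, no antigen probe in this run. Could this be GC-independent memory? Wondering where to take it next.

Possibly, but most of those cells probably have nothing to do with your immunization. Ten percent of splenic B cells is far too many for memory to one antigen, which is usually well under 1%. With a sensitive reporter, much of that pool may be naive cells labeled by low AID expression during development. Aicda-cre also records earlier environmental responses, and both populations would largely survive blockade. The drop to 8% could be scatter or suppression of background GCs, while the remaining IgG could come from early plasmablasts.

I'd take it in this order:

1. Stain unimmunized, age-matched reporter spleens. A similar 8 to 10% would point to background. Developmental labeling varies between labs and reporters, so check CD93+ CD23+ transitional cells too. If they're labeled nearly as often as mature cells, development could explain most of it, and gating them out still leaves their naive descendants. Add IgD, CD73, CD80 and PD-L2, and require switching or memory markers before counting a cell as memory, accepting that you'll miss some.

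2. Repeat with an antigen probe in two colors and an adjuvant-only group. Count probe-binding, labeled CD38+ GL7- cells per spleen at day 30, with the same markers, collecting several million events or enriching magnetically. Check that GCs stay suppressed around day 20.

3. Include an arm blocked from day -1. Much GC-independent memory still needs early CD40 signaling, so cells that survive day 3 treatment but disappear with earlier blockade would support your idea, especially if mostly IgM+, CD73-low and unmutated.

If background still gets in the way, use S1pr2-CreERT2 with tamoxifen during the response to mark GC-derived cells.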